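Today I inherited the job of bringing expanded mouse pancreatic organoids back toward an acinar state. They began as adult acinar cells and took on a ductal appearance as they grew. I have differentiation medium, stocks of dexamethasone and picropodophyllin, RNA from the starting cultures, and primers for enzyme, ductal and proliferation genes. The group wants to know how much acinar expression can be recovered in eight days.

A rushed answer would underestimate recovery while looking like a success. If I dosed throughout, Krt19 and Mki67 would drop, yet I would miss the strong late increase in Amylase and Cpa1. These two drugs help at the outset and interfere afterward, so I should not save picropodophyllin for the finish either.

I will supply dexamethasone (10 µM) and picropodophyllin (0.2 µM) from day 0, renew them on day 2, and remove both completely on day 4. After another feed without them on day 6, I will score the day 8 cultures by their enzyme transcripts.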